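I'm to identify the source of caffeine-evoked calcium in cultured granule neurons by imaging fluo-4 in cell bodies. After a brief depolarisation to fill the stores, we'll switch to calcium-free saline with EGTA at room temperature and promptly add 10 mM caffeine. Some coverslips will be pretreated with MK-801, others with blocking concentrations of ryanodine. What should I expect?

Both blockers will be judged in one compartment, and tests with a common blind spot can agree while missing the same event. A somatic rise can ignore MK-801 and vanish under store blockade even while NMDA receptors admit plenty of calcium, probably in neurites. Finding that takes neurite and whole-field imaging, several concentrations and an uptake assay.

But hidden influx needs calcium outside the cell, and this bath has essentially none. Any rise must come from within, wherever I look.

I expect a transient that survives MK-801 and is largely or wholly suppressed by ryanodine. I'll image the cell bodies as planned and read that pattern as store release.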